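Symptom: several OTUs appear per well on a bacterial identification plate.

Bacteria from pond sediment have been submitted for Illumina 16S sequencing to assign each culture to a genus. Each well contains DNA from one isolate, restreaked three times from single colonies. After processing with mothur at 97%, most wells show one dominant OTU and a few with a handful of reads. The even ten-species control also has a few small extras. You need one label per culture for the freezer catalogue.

Likely cause: Sequencing errors and reads misassigned from other wells commonly produce trace OTUs.

Check first: Consider whether the sequenced material should contain rare species. Tuning a cutoff on an even control causes trouble when it is applied to a natural community, such as DNA extracted directly from sediment, because real rare members are discarded with the noise. These wells hold repeatedly purified isolates. The organism of interest makes up nearly all of each library, so it is even safer from filtering than the control's members are.

Action: Calibrate on the control in the ordinary way.

1. Confirm that all ten expected species are recovered.
2. Find the smallest percentage of the control's reads that excludes its surplus OTUs while keeping those ten.
3. Apply that percentage within each well. A filter on whole-table totals would retain leakage from isolates that are abundant elsewhere on the plate.
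4. Classify the dominant OTU and record its genus.

If a well retains a substantial second OTU from another genus, restreak that culture and sequence it again. The trace extras alone do not call for a new pipeline.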